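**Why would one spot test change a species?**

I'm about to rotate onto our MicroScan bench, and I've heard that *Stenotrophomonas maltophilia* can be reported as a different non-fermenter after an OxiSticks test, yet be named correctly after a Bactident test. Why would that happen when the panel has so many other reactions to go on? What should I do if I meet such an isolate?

**Best answer:** There are two things to explain, and one is more certain than the other.

The name changes because oxidase is encoded in the biotype number along with the wells. Enter a positive and you ask LabPro about a different number, which can belong to a different non-fermenter. For these misidentified isolates, changing only that entry to negative brings back *S. maltophilia* at high probability. The panel needn't be at fault at all. This is known for sheep blood agar growth and LabPro 4.43, so check first if your medium, brands or database differ.

As for why some isolates give conflicting oxidase readings, a difference between the two products is the probable explanation. A test and its retest can also differ in lot, culture condition or reading technique, however. That is why a later Bactident negative shouldn't simply overrule the first result.

When an oxidase-positive isolate might be *S. maltophilia*, do this:

1. Work out the biotype both ways from the existing wells and put both numbers into LabPro or the Biotype Lookup Tool. Different species mean that the entry is decisive. Don't pick the better score, since an incorrect name can score well too.
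2. Grow one fresh culture and run OxiSticks and Bactident on it side by side, with controls. Have them read blind, each at the time in its instructions. This is the step that separates a kit difference from a one-off error.
3. Record both readings and compare them. A double negative points to something about the original test's conditions. A reproducible split points to product or lot. A double positive suggests a genuine reaction or a culture effect that both share.
4. After a double negative, use the oxidase-negative biotype, regarding at least 85% as high probability. After a split, hold that biotype's name as provisional. For a split or a double positive, confirm by a separate method such as MALDI-TOF before you sign it out.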